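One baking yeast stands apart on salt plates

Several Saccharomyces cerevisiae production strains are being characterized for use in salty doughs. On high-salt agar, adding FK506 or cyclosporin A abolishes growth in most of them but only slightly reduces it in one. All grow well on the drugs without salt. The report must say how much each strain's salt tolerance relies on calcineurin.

Possible cause: Calcineurin may still be working in the outlier. Each inhibitor needs adequate intracellular levels and enough of its own binding protein. Both can miss that threshold in one strain while stopping the rest, so matching results may understate reliance.

What to do: Make two independent calcineurin-null mutants per background. In this yeast, remove all copies of both catalytic genes, CNA1 and CNA2, or of the regulatory gene CNB1. Ideally, complement at the original locus. Spot fivefold dilutions with and without salt and drugs. Calculate reliance from drug-free mutants versus parents, counting n lost spots as about 5^n-fold and allowing for defects without salt. Anticipate a larger loss in the outlier than either inhibitor produced.

If the mutant still grows: Test triplicate shaken cultures with and without salt for up to 96 hours before calling calcineurin dispensable. An edge on plates may not survive in liquid.

Limits: This advice extrapolates from sparse evidence on heat stress in another fungus, so let your mutants decide. If a drug also impairs the null, suspect additional targets.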